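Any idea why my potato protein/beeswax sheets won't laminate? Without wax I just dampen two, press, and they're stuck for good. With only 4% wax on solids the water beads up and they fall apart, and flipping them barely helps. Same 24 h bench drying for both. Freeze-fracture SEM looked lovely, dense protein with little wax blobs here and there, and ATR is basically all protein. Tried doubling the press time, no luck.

My best bet is a very thin wax skin on both faces, keeping water from softening the protein enough to bond. Wax can accumulate on the underside as well as the top during slow drying, and 4% is plenty. ATR samples a micron or two deep, so protein can swamp the wax signal. Fracture SEM mainly shows relief, so wax and protein layers can look continuous, and the blobs only show that some wax stayed inside. Longer pressing won't remove a skin.

Lightly sand both mating faces with 600 to 1000 grit, brush off the dust, then dampen and press as usual. Alongside, run an untreated pair and a pair wiped with heptane in a fume hood and aired off. Use fresh tissue for each stroke so you don't just smear the wax. If either treatment restores wetting and bonding, the surface is the problem, and success with heptane points specifically to wax. To locate it, cast a sheet with Sudan III stained wax and check cross-sections for red bands at both faces by light microscopy (ideally differential interference contrast, about 200×), against a wax-free control.

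If they wet but still separate, the protein may be swelling too slowly. Leave them damp for a few minutes until tacky, then press. Failing that, try 80 to 100 °C for two minutes between baking paper, which softens moist protein and melts beeswax, and cool under load.

For the next batch, you could cast the second layer onto the first while it's still tacky, or laminate wax-free sheets and wax the outside afterwards. The latter is the safer route if you mainly want water repellency.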